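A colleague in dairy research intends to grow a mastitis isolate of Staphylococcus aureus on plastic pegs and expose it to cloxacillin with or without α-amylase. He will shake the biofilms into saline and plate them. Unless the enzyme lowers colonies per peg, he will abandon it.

That rule could cost him a useful enzyme. Amylase raises S. aureus counts in mixed-species plasma clots, and on pegs too, splitting clumps could add colonies without adding cells. He should include untreated and amylase-only pegs and count shed cells. He should also expose washed, enzyme-free suspension to amylase or buffer, too briefly for growth, then compare microscopy and counts. If clumps are scarce and counts agree, his rule can stand. If not, he should try mild sonication throughout, check that free cells survive it, and decide from equally dispersed samples.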